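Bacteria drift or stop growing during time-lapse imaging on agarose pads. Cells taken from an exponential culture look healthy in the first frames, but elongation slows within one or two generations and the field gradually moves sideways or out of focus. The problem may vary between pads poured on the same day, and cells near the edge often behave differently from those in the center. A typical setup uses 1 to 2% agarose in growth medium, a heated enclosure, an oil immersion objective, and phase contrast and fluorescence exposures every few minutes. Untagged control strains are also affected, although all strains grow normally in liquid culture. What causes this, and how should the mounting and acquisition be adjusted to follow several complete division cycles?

The likeliest cause is pad drying, which shrinks the gel and concentrates the medium. Oxygen limitation and phototoxicity can also slow growth.

1. Cast 1.5% pads of uniform thickness, about 1 mm, and seal with VALAP or stacked Gene Frames.
2. Leave air channels beside narrow agarose strips, seed sparsely and image at a consistent distance from the edge. Better growth near air suggests oxygen limitation.
3. Preheat the microscope for two hours, let slides settle for 15 minutes and use hardware autofocus.
4. Start with dim fluorescence exposures of 100 ms every 10 minutes. If unexposed fields grow better, cut the light further.

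Compare doubling times with liquid culture at the same temperature. If growth still slows before the cells crowd, switch to a perfused microfluidic chamber.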